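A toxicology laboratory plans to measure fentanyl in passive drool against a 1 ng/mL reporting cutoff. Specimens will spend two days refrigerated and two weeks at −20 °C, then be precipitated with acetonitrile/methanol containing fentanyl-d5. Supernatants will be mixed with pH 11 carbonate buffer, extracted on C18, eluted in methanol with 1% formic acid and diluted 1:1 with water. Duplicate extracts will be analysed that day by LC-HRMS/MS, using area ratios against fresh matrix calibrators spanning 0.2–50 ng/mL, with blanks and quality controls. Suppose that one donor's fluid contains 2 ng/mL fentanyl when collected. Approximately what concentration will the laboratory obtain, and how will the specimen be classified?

The internal standard is added after storage, so it cannot correct for fentanyl lost beforehand. To change the classification, though, more than half of the drug would have to disappear. Fentanyl is a chemically robust anilide with no readily hydrolysed ester, unlike heroin or cocaine. Two days in a refrigerator and two weeks at −20 °C should cause little loss, far short of that amount.

The brief exposure to pH 11 and a few hours in acidified aqueous methanol are also mild conditions for this compound. By then fentanyl-d5 is present, so the area ratio compensates for extraction losses and changes in ionisation. The expected concentration is ten times the lowest calibrator and well within the calibrated range, and ordinary analytical error of roughly 10–15% would leave it comfortably above the cutoff.

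The laboratory should obtain approximately 2 ng/mL, probably within about 1.7–2.3 ng/mL, and will classify the specimen as positive for fentanyl.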